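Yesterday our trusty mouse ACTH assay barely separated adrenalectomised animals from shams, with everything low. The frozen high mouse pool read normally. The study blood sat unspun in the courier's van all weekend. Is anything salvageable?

The ACTH values are almost certainly not salvageable, but the study may be. ACTH is readily degraded in whole blood, and a weekend unspun would explain the low readings. Your normal frozen pool says the assay worked. Losses vary with temperature and haemolysis, so neither a rerun nor a correction factor will recover the concentrations, and I wouldn't trust the rankings either.

Keep the remaining plasma frozen. Corticosterone is considerably more stable, so it may still confirm the surgery, with adrenalectomised animals near the detection limit and shams clearly above it. Treat that as qualitative, especially in haemolysed tubes. Ask also whether anyone froze an aliquot before shipping.

If the mice are alive, rebleed once they have recovered enough blood volume, since ACTH stays high after adrenalectomy unless they receive glucocorticoid replacement. Sample in the morning, within about two minutes of disturbing the cage, to keep shams at baseline. Use chilled plastic EDTA tubes, spin at about 2,000 g for 10 minutes at 4°C within half an hour, and freeze aliquots at -80°C. If they have been culled, Pomc expression in any saved anterior pituitary can provide supporting evidence.

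Ship the next batch as plasma on dry ice on a Monday or Tuesday, and keep one aliquot of each sample behind.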